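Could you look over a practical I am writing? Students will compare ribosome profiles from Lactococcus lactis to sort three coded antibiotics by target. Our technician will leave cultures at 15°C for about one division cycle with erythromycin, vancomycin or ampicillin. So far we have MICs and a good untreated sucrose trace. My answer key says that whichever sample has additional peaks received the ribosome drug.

Pilot this before printing the key, because more than one sample could have additional peaks. Vancomycin can give E. coli a species around 40S under such conditions, despite targeting the cell wall. Unfinished large subunits sediment at that position too. Support for this is limited, the suggested link to lysis is unconfirmed, and Lactococcus or ampicillin may behave differently.

First, confirm the MICs and division time at 15°C. Run all three drugs and solvent at about 1%, 15% and 100% of that time, adding [14C]-uridine at dosing so that newly made particles are visible.

Second, watch for falling optical density and RNA in the medium. Choose a class exposure that precedes lysis or any new peak with the wall drugs, and check that erythromycin is distinguishable by A260 then.

Third, reserve the word "precursor" for material that appears promptly, contains assembly factors and becomes mature ribosomes after washout and an unlabeled uridine chase.

Finally, tell students that erythromycin probably disturbs assembly by restricting protein supply, so even its peaks do not prove direct assembly inhibition.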